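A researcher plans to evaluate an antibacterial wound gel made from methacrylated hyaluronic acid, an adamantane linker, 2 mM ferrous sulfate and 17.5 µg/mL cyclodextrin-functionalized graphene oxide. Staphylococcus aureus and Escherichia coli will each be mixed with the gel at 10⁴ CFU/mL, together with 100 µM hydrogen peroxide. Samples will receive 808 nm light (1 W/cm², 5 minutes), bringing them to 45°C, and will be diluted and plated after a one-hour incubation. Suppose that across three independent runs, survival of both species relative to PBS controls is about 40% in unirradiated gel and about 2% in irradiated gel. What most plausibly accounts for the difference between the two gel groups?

The important detail is the temperature, because the laser could in principle kill bacteria by heat alone. To explain a fall from 40% to 2% survival, heating would have to kill about 95% of the remaining cells. However, 45°C is only around the upper growth limit of S. aureus and E. coli, and both tolerate it for far longer than five minutes. Killing on that scale within minutes generally takes roughly 55°C or more. Dilute graphene oxide sheets also shed heat to the surrounding water too quickly to be much hotter than the gel under this illumination. Direct thermal killing should therefore be minor.

The most plausible explanation is photothermally enhanced Fenton chemistry. In the unirradiated gel, ferrous iron reacts with hydrogen peroxide to produce hydroxyl radicals, giving partial killing. Under 808 nm light, graphene oxide warms the gel, accelerating radical production and iron cycling, while the mild warmth may also make cells more susceptible to oxidative injury. The resulting damage to membranes, proteins and DNA lowers survival a further twentyfold.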